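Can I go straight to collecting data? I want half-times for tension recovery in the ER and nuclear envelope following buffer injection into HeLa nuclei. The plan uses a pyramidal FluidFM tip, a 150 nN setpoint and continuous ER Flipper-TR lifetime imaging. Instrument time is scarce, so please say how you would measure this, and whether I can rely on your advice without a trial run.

The usual fit starts a decay at retraction, but lifetime rises further after a pyramid withdraws from this kind of injection. You can rely on that in HeLa, and on sharpened cylinders avoiding the rise while deforming nuclei more and puncturing at lower force.

The rise's duration and its dependence on retraction speed aren't established, so your settings still need a short pilot. Per cell and region, subtract the last in-contact lifetime from the first afterwards. If it increases beyond the hold's drift and noise, switch to cylinders for your half-times. Otherwise, keep your tip.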